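An immunologist would naturally expect mice with an overactive immune sensor to have more of the signal it activates, IL-18. Yet their intestines can match those of normal littermates, probably because gut microbes elicit the signal in both. Raise the animals germ-free, and the difference can emerge.

Pharmacologists meet something similar when a drug against the lipid-making enzyme sphingosine kinase 1 seems feeble in cultured cells. The serum feeding those cells contains the same lipid, and may be covering the shortfall. In each case, a background source appears to be doing the job that the experimenter meant to control.

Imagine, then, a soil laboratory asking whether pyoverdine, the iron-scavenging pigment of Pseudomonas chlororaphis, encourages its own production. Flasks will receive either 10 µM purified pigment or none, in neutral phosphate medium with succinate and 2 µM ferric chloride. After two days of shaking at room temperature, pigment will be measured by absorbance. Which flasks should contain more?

The untreated group is capable of manufacturing the treatment, and wherever that happens, the baseline climbs and the contrast shrinks. Iron hunger could do here what microbes do in the mouse, switching on the output in the controls. In the related Pseudomonas putida it does, and since added pigment also brings iron to the cells, treated cultures actually finish with less. Our laboratory should suspect the same outcome, which it could easily mistake for negative feedback.

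The remedy here is to quiet the cells' own production by changing the iron salt. Although 2 µM ferric chloride induces synthesis, fresh 2 µM ferrous sulfate can repress it for two days, despite aeration and with no chelator. Against that baseline, added pigment stimulates. The evidence comes from a single P. putida strain, so another species calls for both salts side by side. Add the pigment first and the freshly dissolved iron second, check that ferrous controls grow while staying nearly pigment-free, and subtract the added 10 µM before comparing.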